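If a method for inducing detachment barely outdid a nature video, I could easily conclude that it does little. But watching a video alone in dim light also makes people feel detached. Reading an article gives a fairer reference. My note to myself is that a control can deliver part of the effect.

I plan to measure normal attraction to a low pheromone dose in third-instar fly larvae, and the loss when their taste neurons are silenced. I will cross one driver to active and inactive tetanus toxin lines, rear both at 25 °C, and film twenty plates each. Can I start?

Both my groups receive something, so I could never see a change that they share. Inactive toxin is my video. If it dulls attraction, I will call the pheromone weaker than it is and understate the total deficit.

It can indeed do that, leaving larvae intermediate between non-expressing and silenced animals. Indirect toxicity is only a suspected explanation. Unlike the video, though, this control has to stay, because it isolates the contribution of synaptic block. I will add twenty concurrent plates of matched larvae carrying UAS-TNT and the driver's empty landing site, plus driver-only controls. The empty-site mean will be my normal attraction, and I will report the inactive-toxin mean separately as a possible underestimate.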